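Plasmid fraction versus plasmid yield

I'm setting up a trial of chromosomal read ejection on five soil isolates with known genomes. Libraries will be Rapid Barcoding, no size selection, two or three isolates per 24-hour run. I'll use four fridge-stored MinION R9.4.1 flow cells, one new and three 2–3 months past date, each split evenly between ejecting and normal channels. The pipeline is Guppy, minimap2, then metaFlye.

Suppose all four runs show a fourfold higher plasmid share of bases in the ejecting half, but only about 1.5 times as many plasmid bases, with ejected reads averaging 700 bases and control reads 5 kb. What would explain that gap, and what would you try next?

A pore divides its time between waiting for DNA and reading it, and ejection saves only reading time. At roughly 450 bases per second, a 5 kb molecule takes 11 seconds. A rejected one takes about 2 seconds including reversal, after which the pore must wait for another molecule, which will usually be chromosomal again.

Plasmid share rises simply because chromosomal reads are cut short, whereas plasmid yield rises only if more plasmid molecules are captured. Your numbers mean that the ejecting half produced 1.5/4, or about 38%, as many total bases as the control. As a rough illustration, if accepted and rejected molecules together average 3 seconds in the pore, a 13-second wait gives cycles of 16 seconds with ejection and 24 without. That is a 1.5-fold gain. Repeated ejection can also leave pores blocked, which would give the same result with shorter waits.

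Could the expired cells be responsible? They may have fewer working pores, but both halves of each cell share that loss, and the new cell shows the same gap. Their age doesn't explain it. The likely cause is modest fragment length combined with time spent not sequencing.

I would try longer DNA first, using gentle extraction and removing short fragments before barcoding, aiming for reads of 15–20 kb. Each rejection would then save roughly 30–40 seconds instead of 9. Check your known plasmid sizes beforehand, since size selection can remove small ones. Keep the molar loading high enough to refill pores quickly, because the same mass of longer DNA contains fewer molecules.

Also compare waiting times and active channel counts between halves. Long waits call for more library, while faster channel loss calls for a nuclease flush and reload. Judge each change by plasmid bases per starting channel.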